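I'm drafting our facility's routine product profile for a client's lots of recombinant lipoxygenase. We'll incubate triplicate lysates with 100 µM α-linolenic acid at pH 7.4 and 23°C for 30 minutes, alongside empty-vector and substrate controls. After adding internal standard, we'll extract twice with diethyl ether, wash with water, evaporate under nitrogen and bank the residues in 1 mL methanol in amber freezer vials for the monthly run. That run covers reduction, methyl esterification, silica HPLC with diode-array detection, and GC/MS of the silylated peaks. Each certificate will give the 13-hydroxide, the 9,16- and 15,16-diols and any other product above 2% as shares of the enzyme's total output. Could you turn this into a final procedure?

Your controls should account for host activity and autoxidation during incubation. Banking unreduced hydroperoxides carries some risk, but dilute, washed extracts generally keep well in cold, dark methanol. Could anything else in the extract react with that solvent over a month? Your 9,16- and 15,16-diols suggest an allylic epoxide precursor. Chemistry alone would lead one to expect its rapid hydrolysis, and only experimental data, still sparse, indicate that some apparently survives incubation and ether extraction. Methanol then opens it to two 9-methoxy-16-hydroxy isomers in equal amounts, which your certificate could credit to the enzyme.

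Incubate and add internal standard as drafted, extract with ether without lingering in acid, wash, dry and evaporate without heat. Bank the residues in 1 mL dry acetonitrile under argon at −80°C in amber vials. At the monthly run, keep methanol contact brief during derivatization, then perform HPLC and GC/MS and calculate molar shares.

This storage is chemically sensible but unproven, so split the first lot into fresh, acetonitrile-stored and methanol-stored portions. A methoxy pair growing only in methanol indicates surviving epoxide. Report any such adducts as solvent artifacts, counted with the hydrolysis diols toward epoxide formation.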